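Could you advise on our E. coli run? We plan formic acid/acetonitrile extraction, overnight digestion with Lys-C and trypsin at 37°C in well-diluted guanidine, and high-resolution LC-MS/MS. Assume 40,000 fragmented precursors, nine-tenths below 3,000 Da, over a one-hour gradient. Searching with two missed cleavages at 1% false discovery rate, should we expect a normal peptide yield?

Your search fixes what qualifies before examining anything, which is costly when many real cases are atypical. The pocket-finding program FTMap, for instance, rejects real receptor pockets under a cutoff borrowed from soluble proteins, probably partly because other sites compete for its simulated probes.

For comparable losses, you would need abundant long, partly cut peptides. After your extraction and a brief, hot digest, those can dominate, and allowing five missed cleavages gives about 2.4 times the identifications. But your digestion is thorough, and your precursors, counted before any search has filtered them, are mostly small. Expect a normal yield, and keep the limit at two.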